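When an overexpressed noncoding RNA is probed with dimethyl sulfate (DMS) in living human cells and read by reverse transcription stops, some uridines give reproducible bands. Roughly three quarters of these also test positive for pseudouridine. Masking everything except A and C discards this clue, and attributing the bands to unusual folding can mislead you. Your best bet is to keep them as candidate pseudouridines, but results differ between labs, so check your own RNA.

The likely reason is that pseudouridine reacts with DMS more readily than ordinary uridine does. Local environment could instead be responsible, since even G can give a strong band.

Record U and G stops that exceed the untreated control across at least three experiments, and compare the uridines with known modification sites. Keep these bands when comparing conditions, because co-expressing a protein partner can weaken or erase them. A 1.5-fold change after normalization is a workable cutoff, but does not prove direct contact. As a precaution, build folding restraints from A and C only.

Before attributing a reactive U to modification or structure, map your RNA with and without the carbodiimide CMCT, beside a CMCT-treated unmodified transcript. Report a probable pseudouridine if the stop appears only in CMCT-treated cellular RNA, consider local environment if there is no stop, and leave the site unassigned if either control shows it too.

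For a workable reaction, mix 20 µl of total RNA (30 µg, unexposed to DMS), 80 µl of buffer (7 M urea, 4 mM EDTA, 50 mM bicine, near pH 9) and 20 µl of 1 M CMCT. Incubate for 10 minutes at 37 °C. Precipitate, then incubate in 50 mM sodium carbonate with 2 mM EDTA, pH 10.4, for four hours at 37 °C. This strips adducts from G and U but not pseudouridine. Map the stops by primer extension. Widespread G and U stops suggest incomplete stripping.

Expect DMS to miss roughly a fifth of CMCT-positive sites, so a silent U may still be modified. This is not a like-for-like comparison, because DMS sees folded, protein-bound RNA while CMCT sees denatured RNA. Shielding in cells is one possible reason for the gap, and the different chemistry is another.

This pattern holds for human telomerase RNA overexpressed in HEK293 cells. Check before relying on it for other RNAs, cell types or mutational readouts. Reading only A and C remains reasonable for unmodified transcripts near neutral pH. At alkaline pH, ordinary G and U react, so their bands do not imply modification.

By default, keep reproducible uridine stops in your reported profile, call them possible pseudouridines, and map them with CMCT before drawing structural conclusions.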